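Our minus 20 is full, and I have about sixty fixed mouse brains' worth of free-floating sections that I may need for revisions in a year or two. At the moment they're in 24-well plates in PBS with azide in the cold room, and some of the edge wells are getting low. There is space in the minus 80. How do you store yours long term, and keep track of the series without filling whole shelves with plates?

I'd move them into cryoprotectant in 2 mL screw-cap tubes and use the minus 80. With one tube per series and six series per brain, sixty brains fit in five 81-place boxes.

1. Top up the low wells today, and flag any that have dried out or turned cloudy.
2. Make a liter of 30% ethylene glycol and 30% glycerol by volume in 0.05 M phosphate buffer.
3. Brush each series into an O-ring tube containing about 1.5 mL. Pooled sections can be reordered against an atlas when you mount them.
4. Let them equilibrate overnight in the cold room before freezing.
5. Use freezer labels with mouse ID and series, and keep a spreadsheet of box position, genotype, thickness, section interval and series used.
6. To stain, thaw only the tube you need in the cold room and wash at least three times for ten minutes in PBS.

This mixture stays liquid at minus 20 but can solidify at minus 80, so avoid repeated thawing. Before committing everything, freeze and thaw a spare series and check its morphology and your fussiest antibody.

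If that test disappoints, keep the sections in the cold room in the same sealed tubes with fresh PBS and 0.05% azide. Many antigens survive a year or two that way, although phospho-epitopes and native fluorescence are less dependable.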